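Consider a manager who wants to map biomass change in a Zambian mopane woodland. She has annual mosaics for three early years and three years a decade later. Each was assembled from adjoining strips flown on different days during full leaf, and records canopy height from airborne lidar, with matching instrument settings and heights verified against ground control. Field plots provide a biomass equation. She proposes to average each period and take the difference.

Her approach is sound. Screening year pairs for anomalous paths is useful in annual radar mosaics, where wetness shifts the backscatter of whole strips and provider adjustments may frustrate moisture correction. These mosaics, however, record height from laser travel time, which damp soil does not appreciably alter. There is no such offset to downweight.

She should convert each year's heights to biomass, average the years equally within each period, subtract early from late, and divide by the time between the mean survey dates. The reported uncertainty should include both height error and error in the biomass equation.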